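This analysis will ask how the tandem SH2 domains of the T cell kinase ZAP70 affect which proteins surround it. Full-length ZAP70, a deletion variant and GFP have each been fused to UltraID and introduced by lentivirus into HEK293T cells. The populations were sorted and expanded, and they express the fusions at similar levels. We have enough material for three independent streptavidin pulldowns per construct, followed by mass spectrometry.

Label with the standard pulse of 50 µM biotin for 10 minutes at 37°C. That pulse can fail when the host is an activated, expanded primary human T cell, in which case one starts at 500 µM for 16 hours in normal medium. Here only the bait comes from T cells. The host is HEK293T, a line in which brief labeling is routine, and a longer incubation could simply collect more background.

Prepare a parallel dish without added biotin for each construct, and include untransduced cells. At the end of the pulse, chill the dishes and wash thoroughly with cold PBS so that free biotin does not occupy the beads. Blot a little of each lysate to confirm a biotin-dependent signal, then enrich from equal amounts of protein.

Compare each ZAP70 construct with the GFP fusion to define its neighbors, controlling the false discovery rate across proteins. Then compare full-length and deleted ZAP70 directly, taking bait abundance into account. Give priority to differences that recur across the independent pulldowns.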